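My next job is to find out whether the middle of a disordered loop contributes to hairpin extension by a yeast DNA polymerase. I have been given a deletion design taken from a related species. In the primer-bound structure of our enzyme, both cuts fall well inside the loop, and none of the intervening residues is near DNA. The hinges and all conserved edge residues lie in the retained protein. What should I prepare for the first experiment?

Most people would purify the deletion and compare it with wild type, and that is right here.

I would hesitate if the copied endpoints removed a substrate contact or conserved edge residue. That happens in a fish Pol θ domain, where loss of one hinge arginine makes a dispensable loop look necessary for hairpin extension. Such a design needs an interior deletion and a one-residue add-back alongside it. My structure shows that this design already is an interior deletion, so there is no boundary residue to restore.

I will purify the two proteins in parallel, match their concentrations, and titrate them on the same hairpin under identical conditions. I will compare extension where substrate is still plentiful. If activity survives, the segment is dispensable in that assay. If it falls, I will check folding and follow up with point mutations inside the loop, crediting the body if those also impair a folded enzyme.

For now, I will order the deletion as designed, with wild type as its comparator.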